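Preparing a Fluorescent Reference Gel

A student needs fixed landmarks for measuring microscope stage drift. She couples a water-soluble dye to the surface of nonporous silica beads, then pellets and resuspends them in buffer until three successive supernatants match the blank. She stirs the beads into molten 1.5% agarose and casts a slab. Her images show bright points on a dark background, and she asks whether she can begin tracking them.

Agarose that has been reacted with dye can retain unbound molecules through weeks of aqueous washing. Such material needs dissolution in DMSO, precipitation and overnight soaking in acetone, and a photobleaching test for mobile dye.

Here, however, coupling took place on nonporous silica, and the excess dye was removed before any agarose was present. Solid beads have no gel interior to hold a reservoir of reagent, so ordinary washing to a blank supernatant is appropriate. The student should use the slab as prepared, locate several beads in each frame and take their shared displacement as the drift.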